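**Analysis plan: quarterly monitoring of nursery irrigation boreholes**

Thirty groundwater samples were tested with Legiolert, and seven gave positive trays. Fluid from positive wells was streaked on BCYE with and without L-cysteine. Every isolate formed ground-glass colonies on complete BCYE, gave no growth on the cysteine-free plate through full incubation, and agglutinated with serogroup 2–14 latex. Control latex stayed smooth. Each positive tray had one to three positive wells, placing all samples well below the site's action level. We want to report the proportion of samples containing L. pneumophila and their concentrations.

**Basis for confirmation**

Conventional confirmation can undercount L. pneumophila when a typical-looking isolate grows weakly without cysteine, fails to agglutinate, and is discarded. Such an isolate would need to remain presumptive until identified by mip qPCR or MALDI-MS. Here, every isolate required cysteine and agglutinated, so none is being rejected. The conventional results will be accepted, and all seven samples will count as confirmed.

**Procedure**

1. We will check that the batch records show acceptable blanks, positive controls, incubation temperatures and reading times.
2. We will tabulate the large and small positive wells for each tray, together with the volume tested and the confirmation results.
3. We will read the most probable number (MPN) from the manufacturer's Legiolert table. All positive wells will be counted, with no deduction for false positives.
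4. We will calculate MPN per 100 mL as the tray MPN multiplied by 100 and divided by the milliliters of original sample in the tray. The 95% confidence limits will be scaled in the same way.
5. We will report the 23 negative samples as below the detection limit for the volume tested.
6. We will give occurrence as seven of thirty, or 23%, with a 95% Wilson interval.
7. We will describe the isolates as L. pneumophila, serogroup 2–14 by latex, and state that confirmation rested on colony appearance, cysteine dependence and agglutination.
8. We will list each concentration beside the action level and that borehole's previous result.

**Interpretation**

Estimates based on so few positive wells are imprecise, so small differences between boreholes will not be ranked or treated as trends. The report will state that L. pneumophila was present below the action level in seven samples, and monitoring will continue on the usual quarterly schedule.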